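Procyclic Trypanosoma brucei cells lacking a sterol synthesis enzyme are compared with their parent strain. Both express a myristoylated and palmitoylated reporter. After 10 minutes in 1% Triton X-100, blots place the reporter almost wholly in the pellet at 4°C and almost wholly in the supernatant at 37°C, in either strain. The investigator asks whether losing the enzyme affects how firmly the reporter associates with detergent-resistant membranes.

Both extractions are essentially all-or-none.

**Why does that matter?** Saturated readings can hide a large difference. Cold preserves even feeble association, and warmth disrupts even firm association.

**What should be added?** Extract at an intermediate temperature. Since 20°C is only provisional, pilot nearby values on the parent, then fix the temperature and duration where solubilization just begins.

**What would reveal a defect?** The mutant would release its reporter there while the parent retained most of its own. Test the pellet/soluble ratios with Welch's t-test, using at least three biological replicates.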